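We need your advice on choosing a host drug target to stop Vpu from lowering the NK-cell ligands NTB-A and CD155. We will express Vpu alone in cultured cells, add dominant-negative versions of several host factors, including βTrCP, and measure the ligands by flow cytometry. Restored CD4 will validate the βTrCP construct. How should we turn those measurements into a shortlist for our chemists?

The natural first move is to rank factors by ligand recovery, but that could discard the right target. Dominant-negative βTrCP can bring CD4 back while another βTrCP-dependent action of Vpu continues. Establish each ligand's dependence before ranking.

Measure both ligands and CD4, with and without Vpu, after 24 hours in 1 μM MLN4924. In parallel, use dominant-negative Cullin1 at 100 ng per 35 mm dish. Include solvent and empty-vector controls. The drug inhibits cullin ligases broadly, so a response does not yet give your chemists a specific target.

If either treatment restores a ligand, knock out βTrCP1 and βTrCP2 together, verify all alleles by sequencing, and reintroduce them one at a time. Vpu depends mostly on βTrCP2 to degrade CD4 and tetherin, and any similar preference here would affect which protein you pursue. Do not substitute Vpu's serine mutant, which can also lose AP-1/AP-2 binding.

Demote SCF ligases if both treatments restore CD4 and neither restores a ligand. Shortlist whichever paralog reinstates ligand loss after the knockout has largely abolished it.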